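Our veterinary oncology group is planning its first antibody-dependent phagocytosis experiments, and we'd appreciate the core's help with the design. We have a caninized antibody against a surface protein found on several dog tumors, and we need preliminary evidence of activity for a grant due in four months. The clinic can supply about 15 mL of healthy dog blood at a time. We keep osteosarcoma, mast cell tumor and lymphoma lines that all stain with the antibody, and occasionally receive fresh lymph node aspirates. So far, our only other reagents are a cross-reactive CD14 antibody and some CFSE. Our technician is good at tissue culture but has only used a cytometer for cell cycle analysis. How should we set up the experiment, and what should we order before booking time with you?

Start with your lymphoma line, since small suspension cells are easiest to engulf, and monocyte-derived macrophages. Expect roughly 1 to 3 million monocytes per draw. Adhere PBMCs and culture for seven days in 50 ng/mL human M-CSF.

Mix 25,000 macrophages with 50,000 CFSE-labeled targets and 0.1 to 10 µg/mL antibody for two hours at 37°C, then stain CD14 and score CFSE-positive macrophages. Include isotype, no-antibody, 4°C and single-color controls. Run duplicates from three dogs, confirm engulfment by microscopy, and save aspirates for later.

Order Ficoll, M-CSF, Accutase, low-attachment 96-well plates, a violet viability dye, a matched canine isotype and, if your CD14 is unconjugated or FITC-labeled, an APC version. Check your antibody's subclass first, because canine IgG-B is active while A and D are weak. Book a practice session with us for your technician.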